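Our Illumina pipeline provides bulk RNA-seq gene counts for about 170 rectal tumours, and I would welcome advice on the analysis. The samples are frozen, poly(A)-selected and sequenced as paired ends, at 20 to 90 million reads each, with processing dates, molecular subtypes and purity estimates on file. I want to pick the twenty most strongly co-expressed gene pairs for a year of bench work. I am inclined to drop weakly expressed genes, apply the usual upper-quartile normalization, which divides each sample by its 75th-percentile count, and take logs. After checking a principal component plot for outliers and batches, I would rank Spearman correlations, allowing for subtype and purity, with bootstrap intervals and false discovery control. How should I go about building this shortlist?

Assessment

Picking twenty pairs from tens of millions favours anything that makes genes move together, including technical effects. Chance alone is a modest concern. With 170 tumours, a null correlation has a standard error near 0.08, so values around 0.8 will not be sampling accidents, although their exact order will be unstable. Subtype and purity could create broad correlations, but the plan already allows for both.

Normalization troubles me more. Dividing by the upper quartile assumes that every gene's count rises in proportion to that number. Genes can depart from this, particularly when depth is entangled with library quality or processing date. If a gene's count rises less than proportionally, division makes it look low in deep libraries and high in shallow ones. Two such genes then share the same imposed pattern without any biological connection.

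Is that large enough to matter? The range of 20 to 90 million reads spans about 2.2 log2 units, suggesting a standard deviation near 0.55 and a variance of 0.3. In the extreme case of two unrelated genes that do not track depth, each with its own variance of 0.1, division yields a correlation of 0.3 divided by 0.4, or 0.75. Milder departures would give less, but the ranking selects the extremes.

The planned checks would not reliably catch this. Filtering removes only weak genes, and Spearman correlation retains any shared ordering. A principal component plot can look acceptable when only a minority of genes is affected. Bootstrapping and false discovery control would simply certify a consistent artefact.

I therefore see a serious risk of spurious pairs, though I cannot predict how many. I would regress each gene's log expression on a flexible function of the log upper-quartile count, together with processing batch, subtype and purity, and rank the residual correlations. I would then give bench time only to pairs that remain strong within both the shallower and deeper libraries, examined separately across the main processing periods.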